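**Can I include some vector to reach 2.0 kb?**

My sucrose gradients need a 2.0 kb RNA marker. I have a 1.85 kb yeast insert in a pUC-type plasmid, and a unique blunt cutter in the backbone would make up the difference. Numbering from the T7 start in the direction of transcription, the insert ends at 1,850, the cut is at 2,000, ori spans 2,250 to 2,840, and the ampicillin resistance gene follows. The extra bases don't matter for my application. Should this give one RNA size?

**Best answer**

Yes, ordinary run-off transcription should work with that layout.

Borrowing length from a vector becomes a problem when the transcribed region includes a pUC-type origin. T7 can drop off there about half the time, leaving a shorter RNA mixed with the one you want. The usable length is therefore the distance to the origin's nearest edge, which for you is 2,250 bases. Your template ends at 2,000, with 250 to spare. There is no reason to add insert or switch plasmids.

Here is how I would make the marker.

First, search the complete plasmid sequence on both strands to verify that it has only the one T7 promoter.

Second, cut with your blunt enzyme and check an aliquot next to undigested DNA. Get the digest complete, because polymerase on an intact circle will carry on past position 2,000 and produce longer RNAs.

Third, recover the linear DNA with a spin column or by extraction and precipitation. You can leave the rest of the backbone attached. After the cut, it sits behind the promoter and outside the transcribed region.

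Fourth, do one small reaction according to the polymerase supplier's instructions, using RNase-free reagents. Remove the template with DNase and clean up the product. This also removes free nucleotides, which would inflate your absorbance reading.

Fifth, run the RNA against size standards on a denaturing gel. Folding can make a single species look like several on a native gel. You should see one band at 2.0 kb. The map cannot exclude an accidental stop within the yeast sequence, so do this check before committing a whole kit.

Finally, prepare the full batch, measure its concentration and store it frozen in portions. Keep one portion to run beside your gradient fractions, so that you can tell whether the marker stayed intact during the spin.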